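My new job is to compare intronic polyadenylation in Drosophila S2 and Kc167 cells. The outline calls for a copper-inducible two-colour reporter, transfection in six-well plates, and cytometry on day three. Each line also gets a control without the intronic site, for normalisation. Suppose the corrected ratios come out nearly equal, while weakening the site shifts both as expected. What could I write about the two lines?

The obvious objection is that the lines may translate the two colours differently, but the control in each line corrects for that.

What bothers me more is that I'd be judging two kinds of cell by a gene that sits in neither one's genome. Such a stand-in can look similar across cells whose resident genes are handled differently. Processing is coupled to transcription, so packaging or polymerase speed could matter, as could copy number, but the cause is untested.

The evidence for this is slight, and I can't assume it extends to flies. If it does, my day-three plasmid would draw S2 and Kc167 together, and I'd call them equivalent when they aren't. The weakened site wouldn't expose the error, because that comparison stays inside one line. I could write only that they process this plasmid similarly.

A transient poly(A) reporter can track site strength and inhibition faithfully and still miss a difference between lines, and integrating it can bring that difference back. Before claiming more, I'll move the reporter and control into piggyBac and make three independent polyclonal pools of each per line, to average over insertion sites. I'll select for two weeks or longer, until an unselected culture given no transposase stays dark on induction. Then I'll induce the lines together and treat pools as replicates. Any real gap should agree in direction with RT-qPCR across several endogenous intronic sites.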